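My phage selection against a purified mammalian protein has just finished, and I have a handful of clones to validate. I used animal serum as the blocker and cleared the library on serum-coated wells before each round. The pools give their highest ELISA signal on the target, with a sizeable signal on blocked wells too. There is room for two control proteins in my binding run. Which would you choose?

Check whether that serum contains a relative of your target, by fold as well as sequence. If so, give the purified relative your first slot. Clearing on serum can leave clones that bind it as tightly as the target, and your background may reflect them.

Titrate it exactly like the target and report Kd(relative)/Kd(target), where a value near one means no discrimination. Use the second slot for an unrelated serum protein at the top concentration, which checks only stickiness. If the serum contains no relative, prioritise one from your intended samples.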